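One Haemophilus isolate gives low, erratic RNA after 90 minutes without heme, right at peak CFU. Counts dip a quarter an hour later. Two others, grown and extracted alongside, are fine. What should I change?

Give that isolate more heme in its seed culture. If you seed at around 0.1 μg/ml, try 2 μg/ml for two hours, then wash and starve as usual. It probably exhausts its reserves before CFU shows it, so even a modest dip casts doubt on the preceding samples, including the peak. With the other two extracting well, your reagents are unlikely to be at fault.

Requirements vary by strain, so pilot several seed concentrations in triplicate alongside a heme-replete culture. Sample every 30 minutes to 150, measuring CFU, RNA yield and integrity. Choose the lowest concentration giving sustained viability, reproducible RNA and clear induction of a heme-responsive gene such as hxuC. Put RNA samples straight into RNAprotect or cold stop solution before spinning, since fragile cells can lyse during handling.

If the replete culture also deteriorates late, suspect entry into stationary phase and start two to four times more dilute. If its yields are low throughout, look for clumping, a loose pellet or incomplete lysis, and try fewer cells with bead beating or hot acid phenol.

Should richer seeding fail, use a low, limiting heme concentration to slow the decline. Harvesting earlier may help, but counts cannot tell you when the RNA becomes unreliable, so check replicate yields and Ct values even at the earliest point.

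To compare the isolates, use a seed concentration all three tolerate, since seeding may itself alter the response. Compare them at a matched stage of starvation, and keep one shared time point for all three.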